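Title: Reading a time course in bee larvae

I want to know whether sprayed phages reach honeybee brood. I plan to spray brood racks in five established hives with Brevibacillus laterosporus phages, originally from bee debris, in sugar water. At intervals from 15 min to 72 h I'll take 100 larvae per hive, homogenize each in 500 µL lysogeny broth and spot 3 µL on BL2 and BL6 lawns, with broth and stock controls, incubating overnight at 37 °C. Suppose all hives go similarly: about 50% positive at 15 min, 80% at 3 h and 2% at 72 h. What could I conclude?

Let's start with what else could clear these lawns. The phages came from bee debris, so larvae might carry natural relatives, and our broth and stock controls wouldn't reveal them. But to explain the curve, that background would have to reach most larvae within hours of spraying and then nearly vanish, in all five hives together. Our 72 h samples suggest a steady background of about 2% at most, which hardly dents 50% or 80%. Sampling before spraying would help us interpret that last 2%.

Next, what does a negative mean? We spot 3 µL out of roughly 500, so we need around 170 infectious particles per larva to expect one plaque. Lightly exposed larvae will be missed, and by 72 h some sampled larvae may have hatched after spraying. That limits what we can say about clearance, but it cannot create the early positives.

So we can conclude that sprayed, viable phages reach brood within 15 minutes, are detectable in most larvae by 3 h, and are rarely detectable by three days. Whole homogenates count phage on or in larvae, so this establishes delivery without proving ingestion. We shouldn't read the final 2% as evidence of persistence.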